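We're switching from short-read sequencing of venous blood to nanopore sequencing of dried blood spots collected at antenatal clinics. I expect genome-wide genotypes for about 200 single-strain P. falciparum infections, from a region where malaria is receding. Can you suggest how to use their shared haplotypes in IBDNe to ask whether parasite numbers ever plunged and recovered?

Shared haplotypes descend from common ancestors, and immediate relatives leave long ones that pass even a 4 cM cutoff. In simulated declines, those younger than 1.5 generations partly cause a false plunge around generation 20. Removing them greatly reduces it, but needs ages no sequencer supplies.

Labs report differing outcomes, and the benefit may not survive genotyping error. Simulate a smooth decline with your sampling, markers and errors, then fit it with and without those segments, dating them from the genealogies.

Report a plunge and recovery only if independent evidence agrees.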